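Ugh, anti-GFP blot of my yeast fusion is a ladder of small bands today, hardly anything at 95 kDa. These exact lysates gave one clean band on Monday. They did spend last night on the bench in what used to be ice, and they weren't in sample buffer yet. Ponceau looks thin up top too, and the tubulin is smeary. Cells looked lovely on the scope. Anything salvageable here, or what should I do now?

Your lysates almost certainly got chewed up overnight. Yeast extracts are full of vacuolar proteases, and the thin Ponceau and smeary tubulin show general degradation. GFP's folded core resists digestion, hence the ladder, probably ending near 27 kDa. Monday's clean band says your strain is fine.

These tubes can't be rescued for anything quantitative, so use any aliquots frozen or boiled in sample buffer on Monday. Frozen cell pellets would also do. Otherwise, start cultures today.

If you only need a blot, harvest about 2.5 OD units of log phase cells, resuspend in 200 µl of 0.1 M NaOH, and leave for five minutes at room temperature. Spin, remove the liquid, boil for three minutes in 50 µl of SDS sample buffer, then spin again and load 5 to 10 µl. If that gives any clipping, bead beat in 20% TCA, which stops proteases immediately, and neutralize the pellet with Tris when you add sample buffer.

If you need native lysate, work cold with a protease inhibitor cocktail and 1 mM PMSF, added just before lysis because it decays quickly in water. Boil a gel sample straight away and snap freeze the rest in single-use aliquots for storage at minus 80 °C.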